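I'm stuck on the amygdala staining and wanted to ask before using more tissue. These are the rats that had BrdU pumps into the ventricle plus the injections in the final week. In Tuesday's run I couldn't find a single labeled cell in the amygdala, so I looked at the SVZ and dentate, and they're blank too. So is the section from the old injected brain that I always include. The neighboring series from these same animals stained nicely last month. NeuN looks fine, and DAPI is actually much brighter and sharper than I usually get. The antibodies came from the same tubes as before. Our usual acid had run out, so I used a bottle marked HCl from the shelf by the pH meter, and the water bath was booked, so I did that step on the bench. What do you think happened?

The DNA almost certainly wasn't denatured, so the antibody couldn't reach the BrdU. Your blank positive control points to the staining run, and the unusually bright DAPI fits, because proper acid treatment dulls it. The two changes may both have contributed:

- The acid was probably too weak. Bottles beside pH meters are often 1 N or less. Make fresh 2 N HCl in the hood by adding one volume of concentrated (about 12 N) acid to five of water.
- The bench was probably too cool for your usual timing. Use prewarmed acid for 30 minutes at 37°C, in an incubator if the bath is booked. Then neutralize for 10 minutes in 0.1 M borate, pH 8.5, and wash well.

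Before using more amygdala tissue, run the old injected brain with fresh acid at 37°C. If you want to know which change mattered, add one section with fresh acid on the bench and another with the shelf acid at 37°C. Should even the fresh, warm acid fail, try new anti-BrdU and secondary aliquots.

Tuesday's sections are probably reusable, since the BrdU is still there. Soak off the coverslips if the mountant was aqueous, denature properly and restain, repeating NeuN as well. Only count the amygdala once the SVZ and dentate from that animal are positive. Even then, ventricular BrdU may not reach that far, so treat those counts as mainly reflecting the final week's injections unless pump-only tissue shows otherwise.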